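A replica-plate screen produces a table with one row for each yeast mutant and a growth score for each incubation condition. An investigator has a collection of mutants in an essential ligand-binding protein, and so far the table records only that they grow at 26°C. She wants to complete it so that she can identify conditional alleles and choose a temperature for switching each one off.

Each score records whether protein activity exceeded the minimum needed for growth. One hot plate can represent all cooler plates only if that margin never improves with warming.

However, temperature acts on the cell as well as the protein. When heat raises a ligand's level, as it does for PI(4,5)P2, binding may recover. Activity could thus lie above the threshold at 26°C, below it at 35°C, and above it again at 37°C. Sampled only at the ends, that row looks like wild type.

Three rules follow. First, since retesting reaches only selected rows, replicate the entire collection to 26°C, 35°C, and 37°C, and score after two days. Second, since either warm plate may reveal the defect, retain mutants that grow cool and fail on either. Third, since the minimum must be measured, spot candidates beside wild type at verified temperatures of 26, 30, 35, and 37°C, and adopt the reproducibly worst one.

How often growth reverses is unknown. Comparing the two warm columns checks it for this collection.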